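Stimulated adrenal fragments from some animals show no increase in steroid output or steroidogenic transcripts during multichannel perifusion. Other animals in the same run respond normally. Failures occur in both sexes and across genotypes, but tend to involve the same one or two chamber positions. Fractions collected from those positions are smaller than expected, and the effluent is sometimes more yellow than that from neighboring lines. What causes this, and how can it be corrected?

The likeliest cause is restricted flow in those channels. Small fractions show reduced delivery, and yellow phenol red indicates acidification as medium lingers around the tissue. The fragments become short of oxygen and receive the stimulus late, blunting both responses.

Check first for worn pump tubing or uneven cassette tension, and replace the tubing as a matched set. Next, look for a frit or outlet clogged with tissue or fat, and replace it and load smaller, well-trimmed fragments. Trapped bubbles are the other common cause, prevented by warming and gassing the medium beforehand and fitting bubble traps. Check for kinks and leaking connectors as you go.

To locate the fault, run without tissue and weigh ten minutes of effluent from each line, aiming for agreement within about 5 to 10%. Then swap the pump lines between a good and a bad chamber. If low flow follows the line, the fault is upstream, and otherwise it is in the chamber or outlet. Normal flow when empty suggests tissue plugging or bubbles forming during runs. Yellowing without tissue suggests microbial growth, so disinfect the chamber and replace its lines.

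Leave those positions unused until they pass, and rotate treatments among chambers. Exclude earlier samples by a fraction volume threshold applied to all channels, regardless of whether they responded.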